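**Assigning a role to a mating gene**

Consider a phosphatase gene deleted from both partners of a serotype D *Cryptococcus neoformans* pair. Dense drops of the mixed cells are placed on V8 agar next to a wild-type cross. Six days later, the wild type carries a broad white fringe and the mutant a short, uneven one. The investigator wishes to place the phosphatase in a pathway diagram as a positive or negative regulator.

A late fringe cannot settle this question. Cells freed from a repressor may filament by about 8 hours and nevertheless end up with less fringe than wild type. Their response appears to begin and finish sooner, although the cause of the thin fringe is unproven. Direction is better judged from when filaments first appear and how many form among well-separated cells.

Begin by coating microscope slides with a thin layer of V8 agar. Mix the partners in equal numbers, using the same total for every cross. Try several dilutions and select one at which interior cells are separate and wild type still filaments. Place the suspension at one end of a slide and tilt it. Prepare each parent alone in the same way, since derepressed cells of either mating type may filament unpartnered, and set up conventional spots alongside. Incubate at 26°C under the same lighting, protecting the films from drying.

Examine the slides at about 8–9, 18 and 44 hours, timing the first visit so that wild type has few filaments or none. Photograph the interior at 100–200× and, for fields of similar density, calculate:

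**Filamentation index = filaments ÷ cells (or microcolonies)**

Record edges separately, because even on slides they may show a mutant's advantage only briefly.

Earlier onset and a higher index mark the phosphatase as a negative regulator. Later onset and a lower index support a positive role. Basidium timing is a poor guide, as it can stay unchanged when filamentation shifts.

The evidence for this reversal is largely qualitative and concerns one pleiotropic regulator, and findings from other laboratories are mixed. Readers should therefore confirm that overexpression has the opposite effect and that pheromone transcripts agree, sampling every 3 hours from mixing to 12 hours and again at 24. The times assume illuminated serotype D cultures and need recalibrating for darkness or other strains.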